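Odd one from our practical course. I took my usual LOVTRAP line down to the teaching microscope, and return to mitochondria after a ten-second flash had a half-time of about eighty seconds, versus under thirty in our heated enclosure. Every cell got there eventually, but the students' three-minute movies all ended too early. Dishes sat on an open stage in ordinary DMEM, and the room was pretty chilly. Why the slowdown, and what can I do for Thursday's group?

The cold room is the likeliest cause. Recapture depends on LOV2 relaxing to its dark state, a thermal reaction, and a two- to threefold slowdown between 37 °C and a chilly room is about what I'd expect.

For Thursday, borrow a stage warmer, use prewarmed medium and give each dish ten minutes to settle. Check the temperature in a spare dish, and warm the objective too if it's an oil lens, since it draws heat from the cells. Ordinary DMEM also turns alkaline in air, so add 20 to 25 mM HEPES or use L-15, and keep dishes in the incubator until needed.

Stray light could be contributing, because room lights and white transmitted light reactivate LOV2. Try one dish beforehand, first shaded and then shaded and warmed. If shading helps, cover the stage and focus through a red filter.

If you can't get any heating, record for seven or eight minutes, which covers five to six half-times. A frame every five to ten seconds is plenty, with a few before the flash for a baseline.

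Keep the first group's movies, too. They captured nearly 80 percent of the recovery, so the students can still fit an exponential by correcting for bleaching and fixing the plateau at the preflash level.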